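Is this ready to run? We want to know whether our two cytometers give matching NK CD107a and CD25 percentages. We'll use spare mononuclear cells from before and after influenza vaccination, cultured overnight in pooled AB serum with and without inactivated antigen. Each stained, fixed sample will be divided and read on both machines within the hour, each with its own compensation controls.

Dye decay between readings needn't trouble you, since both fall within an hour.

Your cultures do contain a constant ingredient that stimulates the response, and that can make biologically different samples look similar. The pool's anti-influenza IgG can support CD107a and CD25 so that vaccination barely shifts either. Labs differ on this, and you should check it if you ever use these cultures to judge a vaccine.

To mislead you, though, it needs a conclusion drawn across visits. Yours is drawn across two halves of one tube. Whatever the IgG does is finished before you divide the sample, so it can't make the instruments disagree, and your wells with and without antigen supply high and low values.

Go ahead with the serum you have, apply the same gating strategy, and plot the difference between machines against their mean for each marker.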